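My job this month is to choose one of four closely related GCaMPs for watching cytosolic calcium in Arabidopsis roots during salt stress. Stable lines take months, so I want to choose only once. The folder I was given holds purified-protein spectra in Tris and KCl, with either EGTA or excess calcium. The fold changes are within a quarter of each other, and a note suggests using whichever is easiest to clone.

I cannot call this a tie, because root cytosol contains magnesium and these buffers did not. Millimolar Mg²⁺ can brighten calcium-free GCaMP severalfold, leaving the maximum alone, and even single mutants can differ sharply in this. I will remeasure all four at equal concentration and cytosolic pH, calcium-free and saturated, with and without 1 mM free Mg²⁺ after allowing for chelation. Then I will rank on Fsaturated/Fcalcium-free with magnesium. The supporting evidence is narrow and may not carry over to plants, so I will compare the leaders in root protoplasts before making lines.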